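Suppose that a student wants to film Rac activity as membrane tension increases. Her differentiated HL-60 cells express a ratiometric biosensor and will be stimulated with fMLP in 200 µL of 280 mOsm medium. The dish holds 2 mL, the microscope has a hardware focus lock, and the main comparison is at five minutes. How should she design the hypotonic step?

Adding liquid commonly raises fears of focus drift, which the lock should handle.

The harder problem is that she controls one quantity and cares about another, with a living system in between. Such systems often accommodate small demands and yield only to large ones. Reasoning from the behaviour of a passive balloon will then overestimate the effect.

If she simply added 200 µL of water, she might see Rac remain active at the front and wrongly decide that tension does not restrain it. At the resulting 140 mOsm, stimulated HL-60 cells can stay polarized without a measurable gain in tether force. Unfolding membrane and volume regulation are possible explanations. Tension rises and polarity collapses at 70 mOsm, but experience varies among laboratories, so she must find the effective dose herself.

The water required is V(C₀/C − 1), where V is the starting volume, C₀ the starting osmolarity and C the target. She should try 200, 400 and 600 µL, each containing the original fMLP concentration, to reach 140, 93 and 70 mOsm. After comparing tether forces in the same cells before and five minutes after addition, she should film at the mildest dose giving a reproducible increase.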